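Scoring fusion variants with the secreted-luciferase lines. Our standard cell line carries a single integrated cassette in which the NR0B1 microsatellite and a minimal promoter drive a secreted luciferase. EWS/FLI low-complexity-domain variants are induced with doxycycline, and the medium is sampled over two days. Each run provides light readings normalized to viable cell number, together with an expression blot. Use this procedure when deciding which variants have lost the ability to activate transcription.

1. Build a partner line with about 1.6 kb of native NR0B1 promoter, including the same repeat and its start site, at the same integration site. Integration does not give a lone repeat its natural neighbors. A variant nearly silent without them can match wild type with them.
2. Run every variant in both lines at comparable protein levels, with wild type, empty vector and an EWS-domain deletion. Retesting only bright variants would miss the ones at issue.
3. Calculate F as normalized signal over empty-vector signal, then (F_variant − 1)/(F_wild-type − 1), separately for each line. An average would conceal disagreement.
4. Record "inactive in these assays" only when both scores lie within the deletion's replicate range. Record activity in just one line as "context-dependent."
5. Delete the repeat before attributing induction to it, since other promoter elements could contribute.
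6. Check each class by knockdown, rescue and RNA sequencing in Ewing cells, because native-promoter success can mask partial endogenous function.

Support comes from one mutant at one promoter, so use the paired lines to learn how often this happens here.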